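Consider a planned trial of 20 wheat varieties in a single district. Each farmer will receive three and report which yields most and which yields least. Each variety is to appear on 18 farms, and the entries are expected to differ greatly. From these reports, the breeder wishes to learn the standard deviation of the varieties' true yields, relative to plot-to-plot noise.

Write each yield as farm effect + variety effect + independent normal error with SD σ. The farm effect cancels within a ranking, so a variety with true advantage d wins with probability

p = Φ(d / (σ√2)),

where Φ is the standard normal distribution function. Inverting gives d/σ = √2 Φ⁻¹(p). For n independent comparisons, this estimate has approximate variance

2p(1 − p) / [n φ(Φ⁻¹(p))²],

where φ is the normal density. As p approaches zero or one, this variance grows without bound.

Two-stage analysis estimates variety means and then weights them by precision, so near-certain winners and losers barely count. Its genetic SD tends to be too low when the true value is around 2σ or more and replication is limited. The weighting is the probable culprit, although the flattening of Φ could lose the spread earlier.

Since n divides the variance, replication restores precision. Use about 30 farms per variety below 2σ. For widely differing wheats, go well beyond that, past 100 if necessary, or record the yields themselves.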